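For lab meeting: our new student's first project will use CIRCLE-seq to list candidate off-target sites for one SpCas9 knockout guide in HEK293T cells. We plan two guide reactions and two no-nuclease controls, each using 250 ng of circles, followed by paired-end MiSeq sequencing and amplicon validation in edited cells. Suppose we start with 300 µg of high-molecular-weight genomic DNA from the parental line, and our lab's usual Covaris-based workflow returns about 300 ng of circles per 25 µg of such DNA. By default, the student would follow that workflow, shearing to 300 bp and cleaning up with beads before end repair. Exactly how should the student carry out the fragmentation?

Before choosing how to shear, we need to know whether the usual route supplies enough circles. Four reactions at 250 ng require 1,000 ng. At 300 ng per 25 µg, that takes about 83 µg of genomic DNA, so four standard preparations use 100 µg and return about 1,200 ng. Our full stock could yield about 3,600 ng.

The most vulnerable step is assuming that a new student gets the usual recovery. Overdried beads or incomplete elution could compound across cleanups, and a yield more than about 17% below normal would leave four preparations short. But we would see that when quantifying the circles, before cleavage, with 200 µg still in reserve. Even at half the usual yield, our stock covers the experiment. We therefore have no reason to switch to enzymatic fragmentation or tagmentation to save material.

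Could 300 bp be too short to circularize, or could shearing damage too many ends? Our measured yield already includes those losses, for this same kind of DNA. Random breaks will interrupt some copies of each target, but 250 ng represents tens of thousands of haploid genome equivalents, and most copies of a 23 bp site will survive. The size also suits paired-end MiSeq reads. Leftover linear DNA can create background, which the workflow's exonuclease treatment and our no-nuclease controls address.

We run little risk by fragmenting exactly as usual. The student should take four 25 µg aliquots of parental DNA and shear each to an average of 300 bp, using our established Covaris program, buffer, tube type and fill volume, since the acoustic settings are specific to the instrument and tube. They should then clean up at our usual bead ratio and proceed to end repair, eventually pooling the finished circles and dispensing 250 ng into each of the four reactions.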